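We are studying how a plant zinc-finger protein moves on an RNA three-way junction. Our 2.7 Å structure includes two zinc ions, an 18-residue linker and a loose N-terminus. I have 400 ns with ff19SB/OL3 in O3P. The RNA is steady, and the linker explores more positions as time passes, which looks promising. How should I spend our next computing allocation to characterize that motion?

Spend it on fresh fixed-charge runs, because the growing motion may be damage. Your linker, terminus and zinc sites are just where polarizable O3P can start disorganizing an ff19SB protein, even while the RNA stays steady.

First examine the existing trajectory. Plot protein-only backbone RMSD, per-residue fluctuations and zinc-ligand distances, then watch whether disorder spreads from the linker into the fingers.

Next, rebuild from the crystal coordinates twice, using ff19SB/OL3 in OPC and ff14SB/OL3 in SPC/E. Bond or restrain both zincs. Give each box at least 10 Å padding and 0.15 M salt with matching ion parameters, minimize, and release positional restraints in stages. Collect about four 500 ns replicas of each, then extend.

Keep measuring interface hydrogen bonds, with identical cutoffs, and the junction's tertiary contacts. Both can decay in OPC at microsecond lengths, and SPC/E may be safer if the junction relies on 2′-OH contacts.

These warnings rest on a handful of systems. In yours, give most weight to linker motion that recurs in both setups with the fingers intact.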